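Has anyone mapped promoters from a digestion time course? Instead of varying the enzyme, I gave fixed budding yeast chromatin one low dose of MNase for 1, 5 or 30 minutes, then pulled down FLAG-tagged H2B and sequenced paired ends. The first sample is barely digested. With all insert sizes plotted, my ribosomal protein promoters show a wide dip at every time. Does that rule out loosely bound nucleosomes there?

No. Even brief digestion can chop fragile nucleosomes into short pieces, which intact nucleosomes vastly outnumber in your combined plot. Extract inserts below 140 bp at each time, and scale them to counts per million of that sample's short inserts only. Now look at the one-minute track. A peak inside the dip that fades by 30 minutes supports a fragile particle, and your H2B pulldown ties it to histones. This approach rests mainly on concentration series, so check that your late short fragments mirror the ordinary nucleosome array, as expected after heavy digestion.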